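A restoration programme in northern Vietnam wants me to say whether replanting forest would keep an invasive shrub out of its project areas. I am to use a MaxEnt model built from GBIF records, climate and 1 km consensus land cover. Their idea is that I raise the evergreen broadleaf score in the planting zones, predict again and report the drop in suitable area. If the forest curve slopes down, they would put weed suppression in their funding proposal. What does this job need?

The whole forecast depends on the forest curve meaning that the shrub avoids forest. But a consensus score combines cover with agreement among source maps. When I raise it, I am simulating stronger agreement as well as more trees.

For invasive herbs and shrubs in this region, predicted suitability mostly drops as influential scores rise, whether the class is forest, herbaceous or cultivated. This has only been judged from curves and maps, without statistical testing, but it matters here. My model could credit almost any confidently mapped cover with suppressing the weed.

So I will start with the marginal curves for classes above 5% permutation importance and see whether contrasting classes all fall. Next I will exclude open water and map the largest class score in every pixel. Then comes the comparison that matters most, which is that map beside the suitability map. I am looking by eye for suitable sites where the maximum is low, and there is no set threshold.

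If they cluster there, I cannot get forest avoidance from the curves alone. Nor will I have shown that the land cover is wrong, because both maps share their inputs. The model might be following classification uncertainty, or the shrub might really live in, or be collected from, disturbed mosaics.

I will also need to decide whether these layers belong in any later forecast. For that I will look at a sample of low-maximum presence sites in finer imagery. Uniform cover would point to classification problems, and my first attempt at a repair would be quantitative measures of vegetation structure or function. True mosaics would fit either preference or collection bias, and dropping the layers could then lose real information.

I will make the paired maps before running the planting scenario, and I expect many suitable sites to have low maxima. If they concentrate there, I will tell the programme that suitability is high in uncertain or mixed cover and keep the suppression figure out of the proposal.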